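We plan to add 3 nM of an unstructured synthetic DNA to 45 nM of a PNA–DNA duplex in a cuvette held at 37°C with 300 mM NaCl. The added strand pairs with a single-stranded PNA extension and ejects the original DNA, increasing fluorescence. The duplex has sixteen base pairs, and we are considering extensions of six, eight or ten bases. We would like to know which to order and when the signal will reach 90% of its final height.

Each successful encounter consumes one input strand and frees one signaling strand. The duplex concentration R is in fifteenfold excess and stays nearly constant, so input I obeys dI/dt = −kRI. Integration gives I = I₀exp(−kRt), and fluorescence therefore follows F(t) = F₀ + A[1 − exp(−kRt)]. Setting the remaining fraction to 0.1 yields t90 ≈ 2.3/(kR).

The answer now hinges on k. Borrowing the all-DNA value of 10⁶ M⁻¹s⁻¹ would predict under a minute for any of the three extensions. However, invasion here must break strong PNA–DNA pairs, which probably makes many encounters fail. Extra toehold bases keep helping through ten, by up to about twofold each, and k still only approaches 10⁵ M⁻¹s⁻¹.

Order the ten-base version. Substituting R = 4.5 × 10⁻⁸ M gives about nine minutes at that optimistic rate, or 28 minutes with a planning value of 3 × 10⁴ M⁻¹s⁻¹. Six bases could take roughly ten times longer.

These constants have been established for only one sequence family. Measure every 15 seconds for an hour or more, verify the endpoint separately, and divide the fitted exponential rate by R to obtain your own k.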